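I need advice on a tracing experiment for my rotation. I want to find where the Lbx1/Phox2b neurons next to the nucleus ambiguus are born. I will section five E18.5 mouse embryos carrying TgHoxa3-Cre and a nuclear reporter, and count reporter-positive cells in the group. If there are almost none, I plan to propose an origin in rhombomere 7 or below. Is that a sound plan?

A cell carries the reporter only if Cre acted in it or an ancestor, so a blank cell can reflect a gap in the driver. TgHoxa3-Cre omits part of r6 at E11.5 and leaves your group unlabeled. MafB-Cre recombines all of r6 and reaches these neurons, which likely arise in its caudal part. Cross both drivers separately to your reporter, score labeled fractions, and stain E11.5 embryos for Hoxb4 to locate the r6/r7 boundary. Exclude r7 recombination and late Cre expression before assigning caudal r6, and keep r6 as your leading candidate.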